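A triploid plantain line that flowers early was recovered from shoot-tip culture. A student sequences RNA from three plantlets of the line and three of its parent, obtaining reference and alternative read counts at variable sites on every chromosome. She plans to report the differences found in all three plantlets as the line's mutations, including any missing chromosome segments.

**1. Which mutations does her plan suit?**

It suits point markers, which should appear in every replicate and be absent from related cultivars. However, plantlets may be chimeric or carry different deletions, so one intact sample can veto a deletion that most of the line carries. Pooling also fails, because equal amounts of deleted and intact material give an allele fraction near 1/6, which looks heterozygous.

**2. How should she find missing segments?**

She should select sites with depth above 10 and more than five reads per allele in every parental replicate. She should then plot each derived plantlet separately, keeping runs of complete or partial allele loss across neighboring genes. Where one copy is gone, the remaining heterozygous sites should move toward 1/2.

**3. If only one plantlet shows a run, is the deletion rare?**

She cannot tell from three plantlets. She should sequence a couple of sites in genomic DNA to exclude allele-specific expression, then test dozens of plantlets for prevalence and several organs for chimerism, alongside parental controls.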